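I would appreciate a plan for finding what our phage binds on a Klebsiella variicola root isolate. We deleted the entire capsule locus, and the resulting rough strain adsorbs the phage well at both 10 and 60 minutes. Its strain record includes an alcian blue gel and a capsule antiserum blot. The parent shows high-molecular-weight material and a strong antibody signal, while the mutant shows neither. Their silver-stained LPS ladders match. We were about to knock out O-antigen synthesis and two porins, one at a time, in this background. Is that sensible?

Your gel and antiserum blot already show directly that the mutant has no detectable capsule, with the parent confirming that both tests worked. You can reasonably call the binding capsule-independent and build the double mutants.

Trouble arises when capsule loss is inferred from rough colonies or missing plaques alone. Some such mutants, including wcaJ deletions, keep large polysaccharide and take up most of a phage over an hour, while lookalikes take up hardly any. Laboratories disagree on how general this is, so check any new background as you did this one.

Make the three knockouts and test each beside the capsule deletion strain at the same cell density. Keep your two sampling times, ending earlier if a strain would release progeny. Calculate percent adsorbed as 100 × (1 − free titre / cell-free titre at the same time). Where binding falls, restore the gene and see whether it recovers, and check that neighbouring genes are still expressed. Score plaques separately, since infection can also fail after attachment.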